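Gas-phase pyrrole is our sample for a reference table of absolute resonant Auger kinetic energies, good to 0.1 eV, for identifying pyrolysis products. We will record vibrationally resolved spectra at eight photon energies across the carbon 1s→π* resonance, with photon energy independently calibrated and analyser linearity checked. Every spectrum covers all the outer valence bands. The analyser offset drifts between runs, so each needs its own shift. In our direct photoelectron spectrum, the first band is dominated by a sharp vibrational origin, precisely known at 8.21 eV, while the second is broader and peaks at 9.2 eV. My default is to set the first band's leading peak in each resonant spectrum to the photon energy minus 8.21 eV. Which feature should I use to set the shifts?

I need a feature whose binding energy I know in every run. Photon energy and linearity are covered, and energy conservation puts the first band's origin at the photon energy minus 8.21 eV, however the ion is formed. So the default works if the leading peak I see really is that origin.

The evidence for this comes from direct ionisation, where intensities reflect overlap between the neutral molecule and the ion. On resonance, the molecule passes through a core-excited state with an electron in an antibonding orbital. That state lives for several femtoseconds, a fair fraction of a ring-stretching period of about 25 femtoseconds, so the nuclei have time to move. The final levels keep their binding energies, but their intensities can change greatly, and differently at each photon energy. The origin could fade to a shoulder, leaving an excited level as the first clear peak.

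Would I notice? If the peak is the origin, I get a resolved progression starting at 8.21 eV. If it is one quantum up, I shift it to 8.21 eV and get much the same picture. Ring quanta are roughly 0.1 to 0.18 eV, so one slip uses up the whole tolerance. Agreement among the eight spectra would prove little, since I would have imposed it. Direct ionisation should leave some intensity at the true origin, but nothing tells me it will be recognisable beside the resonant signal.

Could the second band serve instead? Its 9.2 eV maximum belongs to a vibrational envelope, which can move for the same reason. The deeper bands add overlapping states with changing weights. Comparing bands might reveal trouble, but it would not reliably give me the offset.

I can identify the origin securely below the resonance, where ionisation is direct. The existing direct spectrum will not do, because the offset drifts, so the reference has to share a run with the spectrum it calibrates.

I will therefore set each shift from the 8.21 eV origin in off-resonance spectra recorded immediately before and after each resonant spectrum, within the same run and with analyser settings and gas pressure unchanged. Provided the two offsets agree well within 0.1 eV, I will apply their mean and let the resonant peaks fall where they do.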